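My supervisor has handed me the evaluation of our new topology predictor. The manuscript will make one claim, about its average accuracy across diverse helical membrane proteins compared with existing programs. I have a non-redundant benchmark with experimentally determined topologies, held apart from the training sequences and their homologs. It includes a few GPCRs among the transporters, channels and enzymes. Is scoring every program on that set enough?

I would worry if we were using the average to recommend a tool for one family. Programs that look good overall can miscount helices badly in human GPCRs, and GPCR results aren't consistent across labs. Someone annotating those receptors should start from curated entries or an experimentally constrained consensus, and try several tools on known receptors in their own setup before adopting one.

Our claim is about the average over diverse proteins, though, and that is just what this benchmark measures. A separate GPCR panel would answer a question the manuscript doesn't ask.

I'll fix the scoring rule first, requiring the right helix count, adequate overlap with each observed helix and the right orientation. Every program will get the same sequences, and I'll record versions and settings. Then I'll calculate the fraction of proteins each gets right and bootstrap over proteins for intervals on the paired differences. The general benchmark is enough, and its scores will be our main table.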